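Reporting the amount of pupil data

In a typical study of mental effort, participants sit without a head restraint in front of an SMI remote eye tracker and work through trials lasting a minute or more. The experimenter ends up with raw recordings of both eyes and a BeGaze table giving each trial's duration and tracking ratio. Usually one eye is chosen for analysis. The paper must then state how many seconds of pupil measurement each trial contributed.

SMI's tracking ratio does not count samples labeled as blinks as lost, and its blink detection apparently has no maximum duration. A long dropout can therefore pass as a blink, so that a trial rated 98% may lack over a third of one eye's pupil data. Multiplying ratio by duration overstates recording time, and even a strict cutoff guarantees no minimum.

Use the ratio only as a first screen. Before interpolating or smoothing, count the analyzed eye's samples that have a positive diameter and no blink label. Divide by the sampling rate for measured seconds, and divide those by the full trial duration for coverage.

Next, exclude trials with a blink over 5,000 ms, and inspect coverage for accumulated shorter gaps. Screen baselines separately and more strictly. Remove 100 ms on each side of blinks, finish cleaning, and recount for usable seconds. Report the median and minimum of both times, with exclusions under each rule.

The error's typical size is not established, so plot coverage against the ratio and adjust thresholds to your recordings.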